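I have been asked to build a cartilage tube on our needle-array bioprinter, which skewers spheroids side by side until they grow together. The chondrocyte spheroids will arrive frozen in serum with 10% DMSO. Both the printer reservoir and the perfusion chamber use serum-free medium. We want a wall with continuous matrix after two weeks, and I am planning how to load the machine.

The needles only hold spheroids together, so fusion still depends on their surfaces. Tipping thawed spheroids into the reservoir could kill those surfaces, probably through suddenly reduced oncotic pressure, leaving lasting glycosaminoglycan-poor seams even with most cells alive.

I will thaw at 37 °C and remove DMSO first, using 10 mL of warm, DMSO-free 90% serum medium per 1 mL vial. Protein then comes down through warm 50% and 10% serum, five minutes each, before a serum-free wash. Since the evidence is preliminary, I will image live/dead-stained surfaces from both routes before printing.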